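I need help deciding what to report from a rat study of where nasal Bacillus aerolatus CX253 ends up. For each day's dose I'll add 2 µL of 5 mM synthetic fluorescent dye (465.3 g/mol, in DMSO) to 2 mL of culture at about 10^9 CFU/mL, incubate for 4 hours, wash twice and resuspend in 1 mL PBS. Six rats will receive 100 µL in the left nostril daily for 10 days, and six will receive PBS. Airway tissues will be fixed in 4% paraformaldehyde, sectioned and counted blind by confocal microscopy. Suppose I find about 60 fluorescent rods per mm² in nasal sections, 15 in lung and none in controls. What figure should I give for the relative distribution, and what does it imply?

The detail that stands out is the 100 µL dose in one nostril. That is a generous volume for a rat, and some can run down the airway during dosing, particularly under anaesthesia. Rods in the lung are therefore unsurprising and need not have migrated there. This doesn't undermine your counts, because you are asking where the bacteria end up after this procedure. Just state the volume and any anaesthesia alongside the result.

The counts themselves are credible. The dye is only about 5 µM during labelling, and two washes should leave very little free to stain resident bacteria. You are also counting rod-shaped objects blind, and the empty PBS controls argue against autofluorescence.

Report a nasal-to-lung density ratio of about 4:1, from 60 versus 15 labelled rods per mm² of section. Calculate it for each of the six treated rats and give the spread, together with the time since the last dose.

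This implies that CX253 reaches both the upper and lower airway, and is about four times as concentrated in the nasal sections. Keep the figure as a density, since an 80:20 split of the dose would ignore the lung's much greater tissue volume. With daily dosing and fixed tissue, the appropriate wording is that labelled bacteria were present at both sites, which leaves viability and colonisation as separate questions.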